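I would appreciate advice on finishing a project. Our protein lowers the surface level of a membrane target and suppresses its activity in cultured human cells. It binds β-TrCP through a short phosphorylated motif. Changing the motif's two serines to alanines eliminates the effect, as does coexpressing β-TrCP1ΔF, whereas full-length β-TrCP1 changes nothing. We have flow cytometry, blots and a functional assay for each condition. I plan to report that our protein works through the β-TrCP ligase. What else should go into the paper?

You need a test of the endogenous ligase. The alanines destroy the docking site and ΔF covers it, so both could be excluding some other partner. The full-length control leaves this open because it might release the motif while ΔF stays bound. That idea is untested, but equal expression does not ensure equal occupancy.

1. Deplete β-TrCP1 and β-TrCP2 separately and together with independent siRNAs. Quantify each knockdown, preferably as protein.
2. In the same cells, check that a known β-TrCP-dependent process fails, ideally one using your motif. If it continues, depletion may be inadequate.
3. Within each condition, divide the readout with your protein by the readout without it, since depletion can shift the baseline. A ratio of one means abolished activity, the control-siRNA ratio means intact activity, and anything between means reduced activity.
4. Analyze function, surface abundance and total abundance separately. If knockdown abolishes activity, confirm by rescue with siRNA-resistant receptor.
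5. Put most of your effort into knocking out both paralogs and adding the receptor back. Compare your wild-type protein with the serine mutant in parental, knockout and restored cells.

If knockout brings wild type down to the mutant's activity and add-back restores it, the motif-dependent activity needs the ligase in those cells. If wild type still outperforms the mutant, a ligase-independent role for the motif is supported.

Should activity survive siRNA, write "persists after knockdown" and report any reduction. Do not claim independence, even if the control process fails. HIV-1 Vpu's action against tetherin can survive siRNA, yet knockout can remove nearly all of its motif-dependent activity. Labs disagree about that case, and it is only one protein, so check your own cells.

For now, your result is that the activity "requires an intact motif and is blocked by a motif-binding receptor fragment."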